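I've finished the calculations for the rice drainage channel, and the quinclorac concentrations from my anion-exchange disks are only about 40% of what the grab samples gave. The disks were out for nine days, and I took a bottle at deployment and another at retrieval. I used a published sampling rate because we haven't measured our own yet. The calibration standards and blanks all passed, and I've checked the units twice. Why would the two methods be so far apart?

My best bet is that the published sampling rate is too high for your channel. Rates are often measured in stirred, fairly clean water, and sluggish flow, fouling or cooler water can plausibly account for a factor of 2.5. Competing anions and dissolved organic matter can also reduce uptake. It may start levelling off before nine days anyway, since some acidic herbicides get halfway to equilibrium in about six days behind a membrane, and sooner on bare disks. Check that the published rate applies to your disk, membrane and exposed area, and that quinclorac uptake is linear for that long.

The next possibility is that both methods are right. Quinclorac in rice drainage rises and falls with spraying and water releases, so two bottles can easily overestimate a nine-day average. If they differ much from each other, or either visit coincided with paddy drainage, this becomes the leading explanation. The grower's records should help, and may also show whether the channel dropped enough to expose the disks.

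The third is incomplete recovery from the disks, or signal suppression if you use LC-MS, neither of which standards and blanks test. Check this first because it only takes a day or so. Load three disks with a known amount in a little channel water and extract as usual, alongside an unspiked control. Also spike a portion of a finished field extract. A low response to that last spike indicates suppression, which calls for dilution or standard addition. If only the disk recoveries are low, say under 70%, try a second elution with more acid or counter-ion in the solvent.

If recovery is fine, measure the rate on site. Retrieve duplicate disks after three, six and nine days, taking daily water samples. Divide the mass on each disk by the product of mean water concentration and days deployed. A steady rate is the one to use, while a falling rate means you need shorter deployments. If yours are bare Empore disks, inspect them too, as they can start to break up after about a week in fast flow. Keep those to one to four days, or add a polyethersulfone membrane and calibrate that assembly.

Until then, report the disk concentrations as estimates based on a literature rate, and don't scale them to match the two bottles.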